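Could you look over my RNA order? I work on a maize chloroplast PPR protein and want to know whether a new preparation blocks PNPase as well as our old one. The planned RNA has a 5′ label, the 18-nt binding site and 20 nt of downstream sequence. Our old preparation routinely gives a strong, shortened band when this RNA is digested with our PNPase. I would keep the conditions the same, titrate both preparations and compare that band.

Go ahead with that order. A 3′ tail is risky with an untested protein, because PNPase can load on it and degrade straight through the bound site. In that case you would end the RNA 0–1 nt after the site and score full-length survival. Your protein, however, already stalls this enzyme on this very RNA, so keep the tail.

Titrate both preparations side by side and compare the shortened band as a fraction of input. Results vary between labs, so check that the old preparation still gives the band and that BSA does not.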